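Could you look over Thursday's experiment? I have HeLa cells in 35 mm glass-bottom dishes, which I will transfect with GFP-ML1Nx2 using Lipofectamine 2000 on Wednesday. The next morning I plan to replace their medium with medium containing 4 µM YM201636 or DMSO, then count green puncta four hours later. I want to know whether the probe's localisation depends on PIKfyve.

Add at least three washes before dosing. YM201636 can precipitate with transfection reagents, and one medium change leaves residue. Puncta might then persist simply because too little drug is dissolved. Waiting overnight is not known to prevent this.

1. Warm at least 8 mL of complete medium per dish, and prepare the drug in a portion that has never contacted Lipofectamine.
2. Aspirate each dish, add 2 mL of drug-free complete medium, rock, and aspirate. Do this at least three times, keeping the cells wet. Wash all controls identically.
3. Add drug or DMSO and start your four hours.
4. After dosing and before imaging, look for particles absent from the transfected DMSO dish.

Also give the same drug medium to mock-transfected and untransfected cells. If the mock dish vacuolates less, or you find crystals, repeat with more washes before increasing the dose. Vacuoles alone cannot confirm delivery of 4 µM, since even 100 nM has mild effects.

Three washes is a precaution based on bench observation, so keep these checks. The probe's specificity is also disputed, so interpret puncta cautiously.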